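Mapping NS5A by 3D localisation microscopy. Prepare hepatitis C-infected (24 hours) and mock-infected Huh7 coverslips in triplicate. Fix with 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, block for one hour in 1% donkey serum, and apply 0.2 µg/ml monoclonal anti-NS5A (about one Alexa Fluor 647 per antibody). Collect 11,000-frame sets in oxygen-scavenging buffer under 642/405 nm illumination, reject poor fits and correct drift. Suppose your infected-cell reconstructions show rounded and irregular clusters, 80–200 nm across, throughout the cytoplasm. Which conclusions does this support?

The obvious reading is that, by 24 hours of infection, NS5A is concentrated in discrete cytoplasmic structures of varied shape, mostly below the resolution of a conventional light microscope.

Could blinking have manufactured them? A single Alexa Fluor 647 molecule switches on repeatedly over 11,000 frames, so one stray antibody or fluorescent speck can appear as a cluster of localisations. However, those localisations scatter around one point by the precision of the measurement, typically giving a spot roughly 20–40 nm wide laterally and 50–80 nm deep. With about one dye per antibody, no secondary antibody, poor fits rejected and drift corrected, isolated labels should give small, similar spots. Irregular objects 80–200 nm across require several emitters at different positions.

To explain these objects, background would therefore have to consist of plentiful antibody aggregates or extended cellular structures that bind antibody or blink on their own. That is unlikely with a dilute monoclonal on blocked cells, imaged in the far red where autofluorescence is weak. Such material would also appear in the three mock coverslips, which share the cells, antibody and processing. Expect those to show only sparse, small spots when reconstructed with the same settings.

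The straightforward reading holds. Read alongside the mocks, the images support NS5A-containing clusters about 80–200 nm across, both rounded and irregular, distributed through the cytoplasm of infected cells. Their size and location are consistent with the membrane-associated replication structures of hepatitis C, although NS5A staining alone does not identify which are making RNA. Report them as NS5A clusters, giving their sizes, shapes and number per cell across the triplicates.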